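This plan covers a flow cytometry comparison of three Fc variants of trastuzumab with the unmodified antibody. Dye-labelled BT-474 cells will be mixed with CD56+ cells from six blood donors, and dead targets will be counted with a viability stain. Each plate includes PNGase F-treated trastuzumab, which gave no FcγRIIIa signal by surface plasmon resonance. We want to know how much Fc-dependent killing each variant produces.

The natural first move is to subtract the death seen with PNGase F-treated antibody. We will not, because primary NK cells can respond to an antibody that looks inert in a binding assay. Its curve may sit roughly 200-fold to the right of the parent's and reach about 40% of the parent's killing by 1 µg/ml. Subtracting it would erase real activity.

1. Titrate every antibody, including the treated one, in tenfold steps from 0.0001 to 1,000 ng/ml within each donor.
2. Convert dead-target percentages to specific killing as 100 × (sample − targets alone)/(100 − targets alone).
3. Subtract the value for effectors plus targets without antibody.
4. Fit four-parameter logistic curves, and compare log EC50 and maximum killing within donors. For curves without a plateau, report top-dose killing and the concentration shift at equal killing.

The treated antibody will count as silent only at doses where it matches the antibody-free wells. Any excess will prompt CD16 blockade and a check for remaining glycosylated antibody. The expected sizes rest on narrow evidence, so a pilot will establish them for this readout.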